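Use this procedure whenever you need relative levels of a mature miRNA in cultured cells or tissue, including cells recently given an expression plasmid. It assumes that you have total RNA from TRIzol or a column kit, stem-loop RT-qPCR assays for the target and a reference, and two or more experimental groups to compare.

Make DNase digestion your default. Both extraction methods leave DNA behind, and precursor-encoding DNA can raise the miRNA reading even in probe assays.

1. Assemble 20 µL containing 5 µg RNA, 2 µL of 10× buffer, 4 units of RNase-free DNase I, and 40 units of RNase inhibitor. Include an enzyme-free twin to reveal what digestion changes.
2. Allow one hour at 37°C to degrade the DNA.
3. Bring EDTA to 5 mM to limit RNA hydrolysis, inactivate for 10 minutes at 75°C, and chill.
4. Requantify and reverse transcribe 10 ng from each tube in 15 µL, keeping inputs equal.
5. Find ΔCt (target minus reference) and estimate inflation as 2^(ΔCt treated − ΔCt mock). No-RT wells cannot replace this comparison, as they miss the larger, transcription-dependent share of DNA signal generated by reverse transcriptase.
6. Run plasmid or genomic DNA alone, with and without DNase, to verify the digestion.

Transfected cells are most at risk, while abundant tissue miRNAs should barely change. Few assays have been examined, so skip digestion only where your own estimate is one within replicate error.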